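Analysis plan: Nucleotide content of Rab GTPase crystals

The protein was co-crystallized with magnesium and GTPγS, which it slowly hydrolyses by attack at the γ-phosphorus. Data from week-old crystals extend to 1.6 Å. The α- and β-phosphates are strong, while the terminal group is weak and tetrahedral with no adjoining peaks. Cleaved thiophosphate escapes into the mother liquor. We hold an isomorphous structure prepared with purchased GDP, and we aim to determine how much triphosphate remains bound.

The existing GDP structure will serve as the product reference. Analogue co-crystals aged to completion are needed when the bound product contains the attacked phosphorus, which may preserve a post-inversion pose that added product lacks. Here that phosphorus leaves with the thiophosphate. Neither phosphorus in the retained GDP undergoes inversion, so the concern does not apply.

We will refine GTPγS at occupancy q and GDP at 1 − q under standard tetrahedral restraints. We will estimate q from the terminal group, then check its B-factors against those of neighbouring atoms and examine the residual density.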